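Anyone testing whether a protein bursts red blood cells would assume that plain buffer defines zero damage. But washed cells can burst in buffer, while added protein can protect them, probably by coating surfaces. The blank then contains more background damage than the test well, and subtracting it erases real activity.

Fly researchers place similar trust in a disabled version of a protein that silences neurons. That version can itself blunt a larva's attraction to pheromone, possibly by indirect toxicity, making the silenced animals' total deficit seem modest. In each case the supposed zero has already moved in the direction of the effect.

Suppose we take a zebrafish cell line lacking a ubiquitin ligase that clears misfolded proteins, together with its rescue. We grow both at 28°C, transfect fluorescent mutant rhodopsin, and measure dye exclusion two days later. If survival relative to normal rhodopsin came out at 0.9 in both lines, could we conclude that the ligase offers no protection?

Normal rhodopsin is our buffer well, or our disabled silencer. It still has to be folded or cleared, and whatever that costs disappears in the division. Imagine that it halves survival in the knockout alone. Overall survival with the mutant would be 0.45 there and 0.9 in the rescue. We would have dismissed a twofold benefit.

So we can't yet conclude that. In fibroblasts with faulty quality control, even non-pathogenic proteins can be selectively lethal, and we need to find out whether fish cells behave similarly. The blood assay is repaired by adding an inert protein, but here extra protein is the suspect, so we need the equivalent of larvae expressing nothing.

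Give each line transfection reagent without DNA. Divide its viabilities with tag alone, normal rhodopsin and mutant rhodopsin by that value. Harmless controls should sit near one throughout. If they fall only in the knockout, keep the reagent-only denominator and judge rescue from those figures.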